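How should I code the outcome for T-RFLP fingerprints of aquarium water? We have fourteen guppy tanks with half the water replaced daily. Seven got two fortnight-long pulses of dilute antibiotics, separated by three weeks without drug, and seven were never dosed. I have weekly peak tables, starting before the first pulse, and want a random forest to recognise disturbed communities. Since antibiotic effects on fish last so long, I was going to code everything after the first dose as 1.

Let each week's water decide its code. Fish skin can stay altered after the surrounding water has lost its signal, which may take under a week. A weak dose can also need a fortnight to show. Your gap and early pulse weeks may therefore resemble controls, and coding them 1 encourages the forest to recognise individual tanks and raise false alarms.

Set aside two tanks per group. For the rest, standardise total fluorescence, convert peaks to relative areas and calculate Bray–Curtis dissimilarities. Run PERMANOVA separately each week, shuffling whole tanks, and read the effect size as well as p. Assign 1 where dosed tanks lie further from that week's controls than controls lie from each other, beyond any baseline gap. Assign 0 to baselines, controls and control-like weeks. Leave out doubtful weeks, and keep pulse history in another column.

Check whether reserved tanks score higher late in each pulse and lower between pulses. Evidence on timing is limited and a second pulse may behave differently, so test both. A 0 means only that nothing was detectable in the water.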